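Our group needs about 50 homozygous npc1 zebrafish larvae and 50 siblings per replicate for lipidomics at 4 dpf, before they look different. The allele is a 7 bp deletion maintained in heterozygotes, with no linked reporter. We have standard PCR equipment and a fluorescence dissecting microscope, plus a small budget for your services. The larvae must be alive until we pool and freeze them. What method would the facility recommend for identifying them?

We'd recommend sorting live larvae by LysoTracker Red retention at 3 dpf and confirming a sample by PCR. Freshly stained homozygotes are only slightly brighter than their siblings, but after about two hours in dye-free water their olfactory placodes stay bright while the siblings' fade. Your dissecting microscope should be sufficient with a red filter set.

Collect about 300 embryos per replicate from heterozygous incrosses, giving roughly 75 homozygotes and room for losses. Stain hatched larvae in freshly diluted 1 µM dye in egg water for one hour at 28°C in the dark, with known wild types in parallel. Rinse three times, then leave them in fresh egg water in the dark for two hours, staggering batches to keep the washout time consistent. If the wild types haven't faded, change the water and wait longer. Sort under light tricaine. Look at the nose and ignore the yolk, which stains in everyone. Keep the clearly bright quarter and an equal number of clearly dim larvae from each clutch, discard intermediates, and let them recover overnight.

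The separation and best timing may differ with your allele, so pilot this first by scoring at one, two and three hours of washout and genotyping about 24 bright and 24 dim larvae. An amplicon of 80 to 100 bp spanning the deletion will resolve on 4% high-resolution agarose or polyacrylamide. We'd want around 95% homozygotes in the bright group. After that, genotype a few spares from each sort, since you can't check individuals once they're pooled.

At 4 dpf, rinse, pool equal numbers, remove the water and snap freeze. Treat both groups identically, and include stained and unstained wild-type pools in the pilot to check whether the dye affects your lipid profile. Your dim siblings will be about two-thirds heterozygous.

If you need pure wild-type siblings, or the staining doesn't separate cleanly, take tail-tip biopsies at 3 dpf and hold the larvae individually while you run the PCR. That gives definite genotypes, but means about 300 clips and reactions per replicate within a day. Your budget is best spent on dye and validating the first sort, with help on clipping as the fallback.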